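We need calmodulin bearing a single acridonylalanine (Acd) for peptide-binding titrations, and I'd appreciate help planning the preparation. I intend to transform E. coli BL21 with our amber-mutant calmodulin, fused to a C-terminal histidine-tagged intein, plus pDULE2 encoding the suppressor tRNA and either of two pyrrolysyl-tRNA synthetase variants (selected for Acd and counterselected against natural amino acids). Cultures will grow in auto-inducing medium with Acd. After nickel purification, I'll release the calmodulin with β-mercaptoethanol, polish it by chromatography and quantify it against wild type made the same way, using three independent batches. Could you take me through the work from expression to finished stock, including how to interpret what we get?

I'll follow the chain from the ribosome. I would grow each synthetase variant with roughly 1 mM Acd, alongside wild type and a culture without Acd, using BL21(DE3) if the promoter is T7. Chains terminating at the amber codon lack the intein and histidine tag, so they pass through the nickel column, costing yield without diluting the label.

Could phenylalanine get in instead? That would give full-length protein which copurifies, but counterselection acts against exactly this, and Acd competes for the enzyme when present. I expect a few percent at most, too little to disturb ordinary titrations. A faint band without Acd would overstate the problem. Intact mass checks it directly, since phenylalanine substitution is about 117 Da lighter.

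After nickel purification, I would cleave with roughly 200 mM β-mercaptoethanol overnight, checking completion by gel. The released thioester hydrolyzes to the free acid, and any remainder appears at plus 60 Da, calling for longer incubation at mildly alkaline pH. After dialysis, a second nickel pass removes intein and uncleaved fusion, and anion exchange or calcium-dependent phenyl-Sepharose polishes the product. Keeping each fraction for a gel shows where any losses occur.

At quantification, I remember that calmodulin has no tryptophan, so Acd would inflate a concentration calculated from the wild-type coefficient at 280 nm. I would use BCA against wild-type calmodulin after removing the thiol, and measure Acd separately near 386 nm, where its coefficient is roughly 5,700 M⁻¹ cm⁻¹.

I expect this plan to give full-length, essentially singly labeled calmodulin at a lower yield than wild type. That ratio reflects suppression and recovery together, while the mass and an Acd-to-protein ratio near one establish labeling. I would choose the variant giving more correctly labeled protein across the three batches, dialyze into titration buffer with defined calcium, confirm binding to a known peptide, and freeze aliquots protected from light.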